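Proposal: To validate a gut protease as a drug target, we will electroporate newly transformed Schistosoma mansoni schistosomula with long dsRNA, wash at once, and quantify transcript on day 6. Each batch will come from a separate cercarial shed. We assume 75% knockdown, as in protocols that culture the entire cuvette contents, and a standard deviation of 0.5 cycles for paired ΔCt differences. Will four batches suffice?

Review: Pseudoreplication is no concern, since the sheds are separate. However, the assumed effect comes from a long exposure and is applied to a short one. When an effect builds through continued contact, shortening that contact shrinks it, and the required sample grows roughly as the inverse square.

The source protocols soak their worms, whereas yours won't. Detecting 75% knockdown takes three or four batches, but 15% takes nearly forty, so you could abandon a good target.

In these larvae, pulsing and washing can leave only 0–15% knockdown of gut transcripts and about 50% of tegument transcripts. Soaking alone exceeds 75% for both, probably through ingestion. Fix delivery before adding batches: drop the pulse and maintain 30 µg/ml dsRNA for six days. As laboratories' findings conflict, pilot this against irrelevant dsRNA. Then budget about 8(s/d)² + 2 batches for 80% power, where s is the pilot's standard deviation and d its knockdown in cycles.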